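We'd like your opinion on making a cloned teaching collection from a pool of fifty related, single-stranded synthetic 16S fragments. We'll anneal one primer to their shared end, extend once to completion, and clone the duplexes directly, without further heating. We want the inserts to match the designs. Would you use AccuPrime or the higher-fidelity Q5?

With related templates sharing a tube, I'd usually distrust a choice based on fidelity, since it counts wrong bases and ignores swapped segments. In community PCR, a partial strand melts off and primes on a relative in a later cycle. Q5 can make more such chimeras than AccuPrime, and software misses many, so there you must compare enzymes by measuring them.

Your reaction has no later cycle. Each new strand stays paired with the template it started on, so that route to chimeras is closed.

What the enzyme can still contribute is miscopied bases, which is exactly what fidelity describes. Use Q5 for the single extension, and clone as planned.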